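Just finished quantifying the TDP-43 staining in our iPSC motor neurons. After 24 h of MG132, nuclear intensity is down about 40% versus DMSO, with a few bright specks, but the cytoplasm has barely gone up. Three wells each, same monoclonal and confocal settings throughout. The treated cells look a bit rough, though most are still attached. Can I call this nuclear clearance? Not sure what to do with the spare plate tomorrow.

Not yet. For now, I'd call it reduced nuclear TDP-43 immunoreactivity with foci. There are three explanations worth separating, likeliest first:

1. TDP-43 has condensed within the nucleus. Proteasome inhibition makes it less soluble, and dense assemblies can hide your monoclonal's epitope or saturate the detector. Check for clipped pixels, include the specks in your measurement, and try an antibody against a different region.

2. The cells are dying. Motor neurons tolerate 24 h of MG132 poorly, and caspases cleave TDP-43 while cells are still attached. Exclude pyknotic nuclei and try a shorter treatment.

3. It really has moved. Protein spread across the soma and neurites may barely raise mean intensity, so a flat cytoplasm doesn't rule this out.

Today, reanalyse your images for background-subtracted integrated intensity and nuclear area, using DAPI masks. If the drop disappears in healthy-looking nuclei, toxicity is the likely cause.

Assuming the spare plate is live, I'd run 4, 8 and 24 h at your current dose alongside DMSO, ideally with three wells each. Stagger the additions so you fix everything together, and add a fixable dead-cell dye beforehand. Stain with your monoclonal, a second TDP-43 antibody from another host, and DAPI, with cleaved caspase-3 in a spare channel or parallel wells. Change solutions gently, because stressed motor neurons lift in sheets.

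If you have enough cells, reserve some for a blot of RIPA-soluble and urea-soluble fractions. A shift into the urea fraction supports aggregation, while 35 and 25 kDa fragments suggest caspase cleavage. If the plate is already fixed, just do the second antibody and caspase stain.

I'd call it nuclear depletion if both antibodies show loss in viable neurons across three differentiations. If the imaging stays ambiguous, RT-qPCR for the STMN2 cryptic exon tests for loss of function, although nuclear aggregation can cause that too.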